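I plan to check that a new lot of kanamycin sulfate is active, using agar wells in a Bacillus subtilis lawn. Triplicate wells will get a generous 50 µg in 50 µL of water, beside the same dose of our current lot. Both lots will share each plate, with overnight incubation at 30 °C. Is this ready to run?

Variation in agar depth between plates needn't worry you, since both lots share each plate.

Relying on one heavy dose is what catches my eye, because greasy or clumping materials can do less as their concentration rises. A plant extract, for instance, can damage cells at low doses yet seem harmless at high ones, possibly because its harmful constituents precipitate. A hydrophobic peptide can likewise lose its whole inhibition zone at high loading, for unknown reasons.

That pattern belongs to poorly soluble or self-associating substances. Kanamycin sulfate is highly polar and dissolves freely at your 1 mg/mL, so a generous dose is a sound test. Run it as written, measure each zone across two perpendicular diameters, and compare the lots within each plate.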